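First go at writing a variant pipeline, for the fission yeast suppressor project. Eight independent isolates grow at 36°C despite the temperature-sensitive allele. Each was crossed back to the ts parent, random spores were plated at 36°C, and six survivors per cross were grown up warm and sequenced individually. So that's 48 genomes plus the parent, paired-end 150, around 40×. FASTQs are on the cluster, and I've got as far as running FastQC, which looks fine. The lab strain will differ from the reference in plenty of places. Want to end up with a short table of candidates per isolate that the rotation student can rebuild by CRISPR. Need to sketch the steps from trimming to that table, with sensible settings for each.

I'd call all 49 samples jointly as haploids and look for variants absent from the parent but present in all six spores of an isolate. Selection at 36°C means every spore should carry the suppressor, while an unlinked passenger reaches all six only once in 64 times.

Trim with fastp (--detect_adapter_for_pe, -q 20, -l 50). Align to the PomBase reference with bwa mem, giving each sample its own read group, then sort with samtools and mark duplicates with Picard. Check depth with mosdepth and collect the reports in MultiQC. Run the parent and one family first, then wrap it in Snakemake.

Run GATK HaplotypeCaller with -ploidy 1 -ERC GVCF, followed by CombineGVCFs and GenotypeGVCFs. Split and left-align with bcftools norm -m -any -f ref.fa. Start with QD of at least 2 and MQ of at least 40, and trust genotypes with depth of at least 10, GQ of at least 20 and 90% of reads agreeing. Treat the rest as missing, never as reference. Confirm the ts mutation in every sample, which checks the pipeline and exposes true revertants.

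Remove variants found in the parent, which takes care of the strain differences. Keep five-of-six hits as a second tier, since growing spores warm can select fresh suppressors. Annotate with SnpEff using matching chromosome names, and retain noncoding changes. Rank genes hit by different mutations in several isolates highest, and flag second-site changes in the ts gene. Identical variants across isolates may have preexisted in the starting culture.

If a family yields nothing, look for duplications in 1 kb depth windows, run Delly for rearrangements, and inspect mixed calls suggesting diploids or duplicated genes.

Give the student one row per candidate, listing isolate, position, alleles, gene, protein change, spore count and other isolates hitting that gene. View each in IGV first. Linked passengers can also score six of six, so rebuild each separately in the ts parent and test at 36°C.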